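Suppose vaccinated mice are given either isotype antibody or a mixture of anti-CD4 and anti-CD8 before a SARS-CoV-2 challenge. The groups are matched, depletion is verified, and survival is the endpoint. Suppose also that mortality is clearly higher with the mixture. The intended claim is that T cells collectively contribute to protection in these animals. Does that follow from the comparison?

Each depletion group measures the risk of death under one immune condition. Call that risk p(0) for isotype, p(4) without CD4 cells, p(8) without CD8 cells and p(both) without either.

The two-group experiment estimates

D = p(both) − p(0).

Neither p(4) nor p(8) appears in D, and nothing forces them to lie below p(both). Indeed, both exceed it in a usually survivable Crimean-Congo hemorrhagic fever infection of mice lacking type I interferon signaling. Thus D near zero cannot show that the subsets are irrelevant. The ordering differs by lab and model, so before dismissing T cells one must measure it with single depletions and also examine weight recovery and late clearance.

Now take the present case, in which D is clearly positive. Removing T cells raises mortality, which is exactly the claim. Large values of p(4) or p(8) would show that an individual subset is needed, and small values of both would suggest compensation. Neither finding would change D.

Report D with its confidence interval, and conclude that T cells collectively protect these mice.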